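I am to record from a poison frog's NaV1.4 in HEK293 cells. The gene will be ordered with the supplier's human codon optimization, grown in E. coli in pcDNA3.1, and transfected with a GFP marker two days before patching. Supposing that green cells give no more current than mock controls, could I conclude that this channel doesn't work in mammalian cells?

Between the design and my measurement, bacteria have to copy a long gene, and nothing in the design was chosen for their sake. Software that aims at expression can leave in sequences that bacteria tolerate badly, and cells that delete them probably outgrow the rest. GFP would only show that DNA got in, so I could be blaming the frog protein for a broken plasmid.

So I couldn't conclude that. Poison frog NaV1.4 can rearrange even after standard optimization. What works, on limited evidence, is resynthesis with the DNA as different as possible from the original and the protein unchanged. I'll choose the most distant synonymous codon at each position, remove new repeats and promoter-like motifs, and order with automatic optimization off. Then I'll digest and fully sequence each preparation before patching.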